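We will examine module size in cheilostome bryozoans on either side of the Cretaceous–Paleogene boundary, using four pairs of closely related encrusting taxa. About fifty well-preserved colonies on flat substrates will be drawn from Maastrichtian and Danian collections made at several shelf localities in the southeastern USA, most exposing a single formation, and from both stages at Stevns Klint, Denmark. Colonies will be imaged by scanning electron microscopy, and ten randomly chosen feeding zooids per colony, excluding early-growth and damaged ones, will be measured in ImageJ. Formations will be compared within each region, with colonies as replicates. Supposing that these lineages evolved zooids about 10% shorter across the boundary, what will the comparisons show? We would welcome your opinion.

My first concern is that most American localities supply only one stage, so age and habitat change together. Zooids grow shorter in warmer water, by very roughly 1 to 2% per degree, with food and oxygen also contributing. To erase a 10% evolutionary decrease through temperature, I would need the Danian sites to be consistently about 5 to 10 °C cooler. That is a lot for shelf settings within one region, and offsets of a few percent seem likelier. Stevns Klint holds geography constant, although its facies changes across the boundary.

Next I wonder what preparation does to these skeletons. Washing, brief bleaching and vacuum will not appreciably shrink calcite, and any conductive coating adds nanometres to zooids hundreds of micrometres long. Cement or abrasion could blur the boundaries, but well-preserved, undamaged zooids limit that. Mounting tilt shortens the image, yet even 10 degrees costs only 1.5%, and a 10% error needs about 26 degrees, which is implausible for flat colonies mounted level.

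Fifty colonies also leave only about six per taxon. If colony means vary by roughly 5 to 10%, each pair's difference has a standard error of about 3 to 6%, enough to obscure an individual comparison but probably not the combined pattern.

I therefore expect Danian zooids to be about 10% shorter overall, with the same direction in both regions, although some pairs may miss significance. I would compare log lengths within taxon pairs and show the locality means. Agreement between regions would support a real decrease, though fossil measurements alone cannot prove that it was inherited.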